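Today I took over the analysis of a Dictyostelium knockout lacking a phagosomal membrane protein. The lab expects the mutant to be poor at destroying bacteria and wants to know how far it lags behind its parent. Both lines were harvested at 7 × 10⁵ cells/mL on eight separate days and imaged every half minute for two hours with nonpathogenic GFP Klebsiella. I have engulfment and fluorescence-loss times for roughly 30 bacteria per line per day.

Do these cultures suit the question? At this density, parental cells usually extinguish a bacterium in 3–5 minutes. That would worry me if I were looking for an improvement, because hardly any time remains to be saved. I would then regrow both lines to a few million cells per mL to slow the parent down.

But I am looking for a delay. A quick parent makes a lagging mutant easy to see, and two hours of imaging leaves ample room for long survivors. I will use the movies as they are.

For each day and line, I will build a Kaplan–Meier curve with engulfment as time zero. Bacteria still glowing when their tracks end go in as censored, because dropping them would understate the defect. I will integrate each curve from 0 to 75 minutes and calculate 100 × parent area / knockout area. Values below 100 mean impaired destruction, and the eight days are my replicates.

Before writing up, I will make the usual checks that daily harvest counts matched and that the lines have similar rates of phagocytosis and macropinocytosis.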